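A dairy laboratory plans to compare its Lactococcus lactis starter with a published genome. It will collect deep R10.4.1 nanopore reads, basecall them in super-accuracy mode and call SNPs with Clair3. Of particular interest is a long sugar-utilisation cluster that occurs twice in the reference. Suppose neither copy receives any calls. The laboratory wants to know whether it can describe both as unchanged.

**1. Why is the empty call list insufficient?**

In one long, variant-dense repeat pair in E. coli, Clair3 and most other callers miss dozens of real SNPs despite deep, accurate reads, probably because reads land on the wrong copy. How often this happens in other repeats is unknown, so a claim about these clusters needs direct support.

**2. What would provide that support?**

Count the bases at every position in each copy, looking for mixtures above the level in nearby single-copy DNA. Then recount using only primary alignments that reach well into unique flanking sequence. The flank identifies the copy a read came from, which total depth cannot do.

**3. What should the laboratory report?**

It can call a copy unchanged if plenty of anchored reads cover all of it and match the reference as uniformly as single-copy reads do. If they are scarce, remain mixed or show another allele, it should first try Medaka with the model matching its basecaller, or assemble across the copy and both flanks, and list that copy as unresolved until its sequence is settled.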